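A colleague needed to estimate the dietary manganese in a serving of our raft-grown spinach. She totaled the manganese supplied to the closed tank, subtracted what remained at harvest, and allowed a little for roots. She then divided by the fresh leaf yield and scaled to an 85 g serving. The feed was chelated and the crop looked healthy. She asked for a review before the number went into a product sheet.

Most people would start with that subtraction, but it could inflate the serving value twofold or more. From none to over half of depleted manganese may be absent from the plants, roots included, despite chelation. Dry and analyze representative leaves as sold, then multiply their concentration (mg/kg dry mass) by the dry mass (kg) in one serving. Until then, total depletion provides only an upper bound. Drop the guessed root allowance, apply no standard discount, and keep the figure off the product sheet until the leaves are measured.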